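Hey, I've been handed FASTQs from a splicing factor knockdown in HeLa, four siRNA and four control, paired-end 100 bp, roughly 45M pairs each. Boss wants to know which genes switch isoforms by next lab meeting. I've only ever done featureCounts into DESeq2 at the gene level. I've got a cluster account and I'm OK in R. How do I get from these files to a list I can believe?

I'd use Salmon followed by edgeR's diffSplice, which should take a couple of days. You're testing each transcript's share of its gene, which DESeq2 on transcript counts won't tell you.

Run FastQC and MultiQC, trimming if adapters show up. Build a Salmon index from GENCODE transcripts with the genome as decoy and --gencode, then quantify with -l A --gcBias --seqBias --numGibbsSamples 100. Eight cores and 32 GB should do. Check that mapping is around 80% or better, the factor is knocked down, and the groups separate on a PCA.

In edgeR 4.6 or later, import with catchSalmon and divide the counts by the Overdispersion column, correcting for noise from reads that fit several isoforms. The benefit varies, so check that plotBCV tightens. Run filterByExpr, normLibSizes, glmQLFit, diffSplice with gene IDs, then topSplice. Include batch in the design if there was one.

Get isoform fractions from IsoformSwitchAnalyzeR, using importIsoformExpression, importRdata with the same release's GTF and FASTA, then preFilter. Its isoformSwitchTestDEXSeq gives a second opinion, but can overcall. Keep switches with diffSplice FDR below 0.05 and an isoform fraction change of at least 0.1, rank by that change, and draw the best with switchPlot.

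Start a STAR two-pass alignment alongside, because knockdowns often create unannotated splicing that Salmon can't see. Running rMATS with --novelSS on those BAMs gives an exon-level cross-check, while LeafCutter or MAJIQ is better if you expect cryptic exons.

Believe the hits that hold across replicates and have junction reads supporting them in IGV sashimi plots. A known target makes a good positive control, and RT-PCR on five to ten hits, ideally with a second siRNA, can follow the meeting.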